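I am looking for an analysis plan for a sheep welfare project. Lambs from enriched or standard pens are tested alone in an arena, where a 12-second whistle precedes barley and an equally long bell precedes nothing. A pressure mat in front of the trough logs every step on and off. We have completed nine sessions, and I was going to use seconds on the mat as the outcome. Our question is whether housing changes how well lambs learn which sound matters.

Get more out of the mat before comparing pens. Standing time suits a lamb that waits, but undersells one that paces on and off or simply hurries over. Housing could alter those habits without altering learning.

First, calculate mat visits, percentage of the sound spent there, and 12 seconds minus the delay to first contact for every trial. Trials without contact score zero throughout. Choose a latency convention for lambs already standing there.

Next, treat each lamb as its own dataset. Z-score each variable over all its trials, with sounds and sessions mixed, and extract the first principal component without sound labels. Make positive scores mean approach. If discrimination appears late, consider the same later sessions for everyone.

Then enter each lamb's means by sound and session into a mixed ANOVA, examining housing × sound and housing × sound × session. Publish matching analyses of the three raw variables, which you also need for comparing overall responsiveness.

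The composite's false-positive rate is untested. As a check, shuffle housing labels repeatedly, keeping penmates together, and see how often the analysis declares an effect.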